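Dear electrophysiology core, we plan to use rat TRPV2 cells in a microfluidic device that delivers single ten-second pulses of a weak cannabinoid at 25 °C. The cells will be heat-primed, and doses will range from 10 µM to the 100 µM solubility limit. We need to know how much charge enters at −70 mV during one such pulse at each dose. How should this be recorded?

Brief exposure to a weak stimulus often catches a response before it is complete, which misleads anyone who takes it for the final value. Even primed rat TRPV2 can respond too slowly at room temperature for a steady-state curve. For that purpose, we would follow one agonist-free ramp to about 60 °C with recording at 42 °C.

Your quantity, though, is the charge delivered in ten seconds at 25 °C. The current may well be rising when the pulse ends, but it will do so in your device too, and the integral is still the right answer.

We'll prime the cells as you do and make ordinary whole-cell recordings at 25 °C in your buffer, giving each cell one pulse and integrating the baseline-subtracted current.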